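A blot band that survives mutation of a protein's only perfect kinase motif seems to say that the site was never phosphorylated. That reading is hasty. Motif antibodies also detect partial matches, so sites excluded from the candidate list can sustain the band.

Screens of bacterial extracts also leave true candidates unlisted. A selective nucleotide binder may narrowly miss the cutoff, probably because other proteins capture the probe. Rescreening the whole library with a competitor can reveal it, whereas rechecking hits cannot.

Both searches define success too narrowly and never examine the failures.

**Worked case**

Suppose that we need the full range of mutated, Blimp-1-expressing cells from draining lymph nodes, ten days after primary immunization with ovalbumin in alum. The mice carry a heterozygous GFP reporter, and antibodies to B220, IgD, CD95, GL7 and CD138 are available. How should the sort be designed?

The customary germinal center gate describes a typical member, and definitions of that kind tend to lose members in transition. Requiring GL7 resembles requiring the perfect motif or passing score. In spleen after sheep red cell immunization, it misses mutated cells, apparently because GL7 falls as Blimp-1 rises. A similar bias toward early stages in nodes is a suspicion to test.

The spleen supplies the starting rule: with little or no GL7, keep GFP-bright cells, which are mutated, and discard dim cells, which are mostly germline. Gate B220-positive, IgD-low, CD95-positive node cells and divide reporter-positive events by GL7 and brightness. Sequence some from all four fractions, with follicular cells for background and reporter-negative germinal center cells for reference. Retain each fraction in which most cells exceed background.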